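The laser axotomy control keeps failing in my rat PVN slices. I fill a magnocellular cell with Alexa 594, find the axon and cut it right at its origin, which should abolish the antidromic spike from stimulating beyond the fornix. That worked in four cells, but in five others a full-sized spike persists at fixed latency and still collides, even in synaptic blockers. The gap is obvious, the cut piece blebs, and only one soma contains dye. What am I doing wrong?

You may be doing nothing wrong. My best bet is that those five cells have a second axon reaching the stimulation site. A fixed-latency spike that collides and survives synaptic blockade implies an intact axonal route to the recorded soma, and the gap and blebbing show that the process you cut is no longer that route. Vasopressin magnocellular cells can send several axon-like processes from the soma or proximal dendrites, sometimes with two running past the fornix, so another could easily have passed for a dendrite.

The next possibility is that there is only one axon and you cut a thin, beaded dendrite resembling it. Check whether each severed piece really runs beyond the fornix. Less likely, the stimulus is directly exciting a long dendrite, which you can test by seeing whether one approaches the electrode, then moving farther along the tract and working near threshold. Electrical coupling fits poorly, since it should give a spikelet, and you see only one filled soma.

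The quickest test is a second cut. Let the dye fill for 20 to 30 minutes, take a stack, and follow every process to its end, including thin branches off dendrites. Inspect the first axon's origin closely, since two can leave the same point. Measure antidromic latency, threshold and collision before and after the first cut. If the spike survives, cut the other candidates one at a time. Losing the antidromic response while the soma still fires normally to injected current identifies the last process cut as the route. Cutting an unrelated dendrite in other cells controls for laser damage.

Before cutting, also vary stimulus strength and position. Two discrete latencies, with only one lost after the first cut, would support two routes, although latency jumps alone can occur along a single axon. Your existing recordings may already show a shift.

Include biocytin and stain afterward for ankyrin-G and MAP2 to establish whether both processes are axons, and for vasopressin to identify the cell. Meanwhile, count a cell as disconnected from the tract only when its antidromic spike disappears, and report the five separately, because they may be a real finding.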